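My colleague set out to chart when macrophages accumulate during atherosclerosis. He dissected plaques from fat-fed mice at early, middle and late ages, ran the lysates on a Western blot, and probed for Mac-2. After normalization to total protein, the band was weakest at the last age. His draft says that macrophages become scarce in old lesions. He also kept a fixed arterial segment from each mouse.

The blot cannot support that sentence. As plaques age, galectin-3 (Mac-2) can go from marking most macrophages to marking a small minority, so the band may fade while the cells remain or multiply. A lysate cannot distinguish fewer cells from fewer expressing cells.

He should section the fixed segments, label CD68, galectin-3 and nuclei together, and redraw his time course from whole-plaque CD68 counts. A second curve should give the percentage of those cells positive for galectin-3. Until then, he can claim only a decline in galectin-3 protein.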